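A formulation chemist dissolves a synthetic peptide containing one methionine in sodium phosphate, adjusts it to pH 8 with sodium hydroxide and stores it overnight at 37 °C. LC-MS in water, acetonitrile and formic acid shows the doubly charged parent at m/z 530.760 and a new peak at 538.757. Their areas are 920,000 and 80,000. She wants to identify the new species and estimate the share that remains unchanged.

An ion of neutral mass M carrying z protons appears at m/z = (M + 1.0073z)/z. Subtracting this expression for two species of equal charge cancels the protons, giving ΔM = z × Δ(m/z). Here, ΔM = 2 × 7.997 = 15.994 Da.

The candidate explanations follow from what the peptide touched. Trimethylamine, triethylamine and tripropylamine can bring in aldehydes, even after distillation, that add 12, 26 and 40 Da to N-termini. Those bases call for pretreatment with a primary amine. This sample was adjusted with sodium hydroxide and met no trialkylamine, so no such step is needed and the ordinary assignment applies.

The shift matches one oxygen atom, 15.995 Da, making methionine oxidation the likely explanation. She can confirm it by checking that only fragments containing methionine gain that mass.

Each area equals an amount multiplied by a response factor. If the factors are similar, they cancel, leaving an unchanged fraction of 920,000/(920,000 + 80,000), or about 92%. A more exact figure requires standards of both forms.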